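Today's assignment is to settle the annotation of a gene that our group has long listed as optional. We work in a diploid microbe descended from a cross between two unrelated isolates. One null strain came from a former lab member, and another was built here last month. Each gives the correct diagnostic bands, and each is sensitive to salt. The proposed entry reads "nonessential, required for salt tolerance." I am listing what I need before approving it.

First, I must compare each null's whole genome with its immediate parent and with control edits, including one-allele deletions made by the same technique. The inherited strain gets sequenced too. Both nulls could have undergone loss of heterozygosity (LOH), through editing or because survival required it. Building them years apart protects against neither, and the bands would look the same.

At parental heterozygous sites, I'll divide alternate reads by total reads and scan each chromosome for runs near 0 or 1 instead of 0.5. I'll zoom in beside the gene, where tracts may be shorter than a kilobase. Twice the depth of each 500-base window, divided by median nuclear depth, will distinguish copy-neutral LOH from a missing chromosome.

Next I'll compare boundaries and haplotypes. Equally affected controls would point to the technique. A haplotype fixed only in nulls would hint at selection, although two clones can easily match by chance.

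Should both carry large tracts, I can approve neither half of the entry. "Nonessential" would await a shutoff test in verified heterozygous cells, and "salt tolerance" would await each null's own add-back.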